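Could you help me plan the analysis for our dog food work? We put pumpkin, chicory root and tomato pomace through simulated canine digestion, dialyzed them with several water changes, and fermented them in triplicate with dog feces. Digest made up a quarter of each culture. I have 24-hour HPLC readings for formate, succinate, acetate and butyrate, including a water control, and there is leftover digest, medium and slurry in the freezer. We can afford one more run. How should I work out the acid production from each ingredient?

Spend that run on measuring where each culture starts as well as where it ends. Ingredients can bring acids through dialysis, and your water control cannot account for them. An acid that finishes above the control may have been higher still at inoculation.

1. Set up replicate cultures of all three ingredients, with a water control that has also been digested and dialyzed.
2. Withdraw a sample from every vessel directly after adding the feces. Centrifuge it promptly and freeze the supernatant. This is the essential step, and no ingredient can supply another's baseline.
3. Sample again at about 5, 10, 16 and 24 hours, because formate and succinate may build up and then disappear.
4. Compare each ingredient's initial concentrations with the control's, one acid at a time.
5. Calculate ΔC = C(t) − C(0) within each vessel. The ingredient's effect is ΔC(ingredient) − ΔC(control).
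6. Assay the uninoculated digests as a check. In your cultures, the initial concentration should equal 0.25 times the digest concentration, plus what the medium and slurry contribute after dilution.
7. Report the starting values, the effects and their uncertainty across replicates. Describe the changes as net, since microbes both make and consume these acids. Good agreement among triplicates does not exclude carryover.

For the run you have finished, assay the frozen materials and use step 6 to estimate the missing baselines. If a stored digest is unusable, a fresh preparation gives a weaker estimate. Without either, present the readings as final concentrations, explain that production and carryover cannot be separated, and leave the ingredients unranked for production.

The evidence for acids persisting is limited and concerns concentrated food powder digests, so there is no standard correction to borrow. If your measured starting differences prove trivial beside the effects you care about, subtracting the control's endpoint will do.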